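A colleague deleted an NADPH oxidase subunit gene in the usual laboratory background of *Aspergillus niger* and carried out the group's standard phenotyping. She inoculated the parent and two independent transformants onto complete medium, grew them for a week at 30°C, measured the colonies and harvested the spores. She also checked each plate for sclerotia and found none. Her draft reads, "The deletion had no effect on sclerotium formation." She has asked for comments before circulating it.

The growth and spore measurements can stay, but that sentence is unsupported. This parent makes essentially no sclerotia on routine media, so even a complete loss of the ability would have gone unseen. Nor should she call the trait unassessable. The strain produces plenty when exposed to the detergent Triton X-100 on a suitable base, and one additional experiment would address her question.

1. Make agar containing 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 per litre (1% v/v). This is the change that matters most. Supplementing her complete medium would fail, as would using minimal medium.
2. Pour the same malt agar without Triton, to catch any transformant that forms sclerotia unprompted. Diameter and conidial yield should continue to come from separate detergent-free plates.
3. Spread roughly 25–100 conidia on each 9 cm plate, so that colonies grow from single spores. The lower end makes counting easier.
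4. Hold the plates at 30°C with uniform lighting. Darkness is sensible, though it has not been shown to be necessary.
5. Search the colony margins under a stereomicroscope on day 6, and again on day 14 to tell delay from absence.
6. For each plate, divide the sclerotia on well-separated colonies by the number of those colonies. Note the density, the proportion of colonies with sclerotia, and colony size, since a mutant harmed by detergent can appear developmentally defective.
7. Perform about three independent runs, each with the parent on the same batch, and make comparisons within each run.

Bare mutant colonies mean something only if they grew adequately and the parent produced sclerotia. Should the parent stay bare, she should test 0, 0.05, 0.1, 0.5 and 1% Triton and a second base such as potato dextrose agar.

Support for the method is qualitative, so her own parent must supply the expected counts and variance. Because the mechanism is unknown, the revised sentence should refer specifically to Triton-induced sclerotium formation.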